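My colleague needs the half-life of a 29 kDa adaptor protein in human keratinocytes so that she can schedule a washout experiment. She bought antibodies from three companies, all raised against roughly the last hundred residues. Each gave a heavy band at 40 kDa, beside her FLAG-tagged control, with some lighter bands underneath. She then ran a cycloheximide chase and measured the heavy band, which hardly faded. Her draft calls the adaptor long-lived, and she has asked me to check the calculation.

The decay curve describes whichever protein makes the heavy band, and that protein has not been identified. Three antibodies to one region can share a cross-reaction, whoever sells them. FLAG can retard migration beyond its added mass, so the control may have landed beside an abundant, stable bystander. The adaptor could be one of the lighter bands.

Before fitting anything, she should knock down the adaptor in keratinocytes, confirm depletion by RT-qPCR, and load equal amounts of depleted and parental lysate. She should probe with all three antibodies plus one against the N-terminus, scoring each band separately. A verified knockout would be better still, since a stable protein can outlast a brief knockdown. She should also run untagged, tagged and empty-vector transfections together, probing for the adaptor itself.

The band to follow is the one that weakens on depletion, is recognized from both ends and matches the untagged product. She can then plot the natural logarithm of its normalized intensity against time. If the plot is straight with slope −k, the half-life is ln(2)/k. Until then, the washout schedule should wait.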